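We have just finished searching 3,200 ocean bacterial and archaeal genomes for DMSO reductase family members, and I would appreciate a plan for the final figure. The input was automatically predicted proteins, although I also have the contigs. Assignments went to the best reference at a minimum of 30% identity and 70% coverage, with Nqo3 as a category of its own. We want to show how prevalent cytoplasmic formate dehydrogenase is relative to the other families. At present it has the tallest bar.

Budget most of your effort for checking the metal ligand in every sequence behind that bar. Giving Nqo3 its own category does not ensure that Nqo3 sequences land there. This complex I subunit, also known as NuoG, shares its fold and N-terminal iron-sulfur domains with NAD-dependent formate dehydrogenases, and a search scarcely penalizes the absent ligand. Thin reference coverage probably adds to the confusion. A sizable portion of the bar could be affected, but no dependable correction factor exists, so you will have to measure it.

Start with the contigs. Search them directly and translate the complete genes, because your protein predictions may stop at selenocysteine codons. Make sure the aligner keeps that position too.

Second, put all the candidates into an alignment with characterized formate dehydrogenases and NuoG proteins. No score is high enough to earn an exemption. Include a structurally characterized enzyme, such as E. coli formate dehydrogenase H, to fix the metal-ligand column. Conserved iron-sulfur cysteines elsewhere do not count.

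Third, sort the sequences. Those with cysteine or selenocysteine in the column stay, those clearly aligned without either go, and fragments or uncertain alignments remain unresolved.

Fourth, build a tree and inspect the flanking genes. A candidate amid complex I genes is probably NuoG, whereas one beside formate dehydrogenase subunits gains support. Should many genomes seem to have all of complex I except NuoG, look for it in your tallest bar and add more diverse references.

Finally, plot the genomes with at least one retained sequence divided by 3,200. Show a second value that includes unresolved candidates, put the excluded fraction in the legend, and reorder the bars.

Judge other families by their own chemistry, since some use serine or aspartate, and AioA and IdrA work without a protein ligand. Your caption should also say that having the ligand does not establish substrate, activity or reaction direction.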